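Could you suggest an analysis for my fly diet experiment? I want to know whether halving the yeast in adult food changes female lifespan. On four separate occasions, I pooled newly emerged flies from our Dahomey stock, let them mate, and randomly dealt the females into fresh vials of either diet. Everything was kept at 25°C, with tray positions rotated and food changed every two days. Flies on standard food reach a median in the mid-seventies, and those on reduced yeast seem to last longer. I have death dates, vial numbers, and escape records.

You can analyze this as an ordinary randomized diet experiment.

1. Draw Kaplan–Meier curves for each diet within each run, censoring escapees on the day they were lost.
2. Extract the eight medians and fit an ANOVA with diet as the treatment and run as a block. Vial mates share conditions, so counting every female as independent would overstate your precision.
3. Report the difference in days with its confidence interval, and show all four pairs of medians.

Before trusting a fly longevity result, I ask whether the groups came from separately maintained stocks. If so, one may harbor an unnoticed infection such as Nora virus, making the other seem long-lived, and both need testing before the gap can be interpreted. Your females were drawn at random from a single pool on each occasion. The two arms thus began with the same genetic background and infection history, leaving no stock difference to masquerade as a diet effect.

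Proceed with the data you have, and state the conclusion for females of this stock under your conditions.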